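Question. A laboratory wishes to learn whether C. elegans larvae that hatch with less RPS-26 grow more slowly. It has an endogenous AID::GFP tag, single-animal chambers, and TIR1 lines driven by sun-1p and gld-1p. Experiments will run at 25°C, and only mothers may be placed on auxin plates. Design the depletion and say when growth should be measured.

Model answer. The manipulation must outlast the treatment and appear in a different animal. In any such experiment, the place and time in which the effector acts may decide success, and a high dose is no assurance.

The effector here is TIR1. Although both promoters are germline drivers, gld-1p gives no reduction in hatchling RPS-26 even at 1 mM auxin. This is an empirical fact with no established mechanism. Using it would make growth appear insensitive to a depletion that never reached the larva.

Driver selection therefore precedes titration. Choose sun-1p, whose activity spans the germline and early embryo, and make both loci homozygous. Expose L4 mothers to 250 µM for 24 hours, then transfer embryos to auxin-free chambers with food. Confirm roughly 12% less fluorescence per area than in untreated hatchlings. Measure growth 2.5-6 hours after hatching, as the slowing subsides when protein levels recover during L1.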